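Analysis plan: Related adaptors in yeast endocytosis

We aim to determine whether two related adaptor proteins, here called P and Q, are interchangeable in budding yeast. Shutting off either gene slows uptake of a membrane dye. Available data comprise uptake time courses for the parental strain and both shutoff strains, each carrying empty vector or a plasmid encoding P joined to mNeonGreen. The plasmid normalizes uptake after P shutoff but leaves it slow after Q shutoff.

The natural first analysis would treat recovery after P shutoff as proof that the construct works, then declare Q irreplaceable. That could understate redundancy. A tag can leave sufficient activity for P's normal task and too little for Q's, even with an identical readout.

Our primary test will therefore use untagged P. Both shutoff strains will receive empty vector, untagged P, untagged Q or the fusion, under a promoter unaffected by the shutoff. Immunoblots against P will check whether differences in abundance could explain any apparent tag effect. Each uptake rate will be compared with the empty-vector and parental rates.

Recovery of the Q shutoff with untagged P will count as substitution at that expression level. We will infer a Q-specific function only if untagged P is adequately expressed, rescues its own shutoff and still fails where Q succeeds. The reverse direction will be assessed independently.

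How often tags mislead in this way is unknown, so we will list the question as unresolved until both forms have been compared.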